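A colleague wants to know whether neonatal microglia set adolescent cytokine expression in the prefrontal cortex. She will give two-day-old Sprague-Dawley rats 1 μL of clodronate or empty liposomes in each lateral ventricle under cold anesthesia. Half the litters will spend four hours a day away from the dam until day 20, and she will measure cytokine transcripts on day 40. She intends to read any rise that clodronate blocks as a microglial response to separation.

The weak point is that every pup receives liposomes. At this age even empty ones act on microglia, leaving a smaller share of amoeboid cells in frontal cortex after 24 hours than saline does. Whether that carries through to adolescent cytokines is unknown, but her four groups cannot distinguish an effect of separation from one that also needs the liposomes or the injection procedure.

The most useful revision is to run uninjected, saline, empty liposome and clodronate animals under each rearing condition, with enough litters to test the interaction between rearing and treatment. She should also score the percentage of unbranched microglia in extra pups a day after saline or empty liposomes. That checks whether her vehicle is active, though it cannot settle what happens on day 40.

A clearly larger cytokine response to separation with empty liposomes than with saline would call for liposome-free depletion. Similar responses would show that liposomes are not required, leaving the uninjected rats to test the procedure. I recommend proceeding with all eight groups and crediting separation alone only for changes that uninjected rats share.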